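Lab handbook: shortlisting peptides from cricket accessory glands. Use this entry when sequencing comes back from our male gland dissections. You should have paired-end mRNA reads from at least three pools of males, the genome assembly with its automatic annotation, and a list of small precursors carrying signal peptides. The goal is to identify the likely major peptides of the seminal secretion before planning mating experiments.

1. Score each gene on its coding sequence (CDS) alone. From spliced genome alignments, take aligned CDS bases divided by CDS length. Ordinary TPM includes the 3′ UTR, where heavy coverage can make a minor peptide look dominant.

2. Check the inputs to that score. Correct CDS boundaries against the reads, because automatic models often mishandle small genes. To prevent double counting, count mate overlaps once, share multimappers fractionally and combine indistinguishable paralogues.

3. Scale the scores of all coding genes to total one million per pool, so that pools are comparable. Rank their means.

4. Look at the read tracks for top genes and any that move far from their ordinary TPM rank. The mature peptide must be covered. When UTR reads explain the move, keep the CDS rank.

5. Compare 3′ UTR/CDS depth ratios among similarly sized transcripts in each library, as there is no fixed limit. Broad elevation suggests degradation in poly(A) libraries. Single outliers suggest gene-specific effects or annotation or mapping mistakes.

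6. Seek mass spectrometry confirmation, because this adjustment rests on limited evidence and RNA cannot reveal peptide processing or survival.

Never apply these steps to 3′-tag libraries, which target transcript ends deliberately.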